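Checks that can all be defeated by one fault amount to a single check.

In conventional optical scans of the eye, collagen can alter the light's polarization so that intact tissue returns little detectable signal. The dark patch resembles a tear. It recurs in neighbouring slices and other viewing planes, since all were recorded through the same detector.

In dairy surveys, feed mill invoices and farmer interviews can identify exactly the same herds as users of medicated feed. Yet products bought directly from veterinarians bypass the mill and also go unmentioned by farmers. In both fields, the error shows only in evidence gathered by another route.

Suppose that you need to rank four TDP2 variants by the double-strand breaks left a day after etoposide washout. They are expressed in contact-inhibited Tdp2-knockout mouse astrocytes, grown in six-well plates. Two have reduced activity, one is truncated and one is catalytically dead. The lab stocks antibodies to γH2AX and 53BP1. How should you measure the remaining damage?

The antibodies offer two views through one pathway, much like two slices from one scan. A break that the cell fails to flag would escape both, as a veterinary sale escapes both records, and a badly affected variant would be ranked as mild.

With the repair enzyme TDP1, a dead variant can lose both kinds of foci while breaks persist, enough to reverse a ranking. The reason is unproven, and for TDP2 this is only a suspicion. Settle it by measuring physical breaks in every line.

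1. Pilot an etoposide dose giving clear, unsaturated neutral comet tails.
2. Sample all variants, wild type and empty vector before treatment, at washout and at 24 hours, with vehicle controls. Never drop a line because its foci clear.
3. Run neutral comets, scoring apoptotic-looking ones separately, and stain foci in parallel.
4. Rank by treated minus control tail moment at 24 hours over at least three independent experiments, leaving indistinguishable lines tied.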